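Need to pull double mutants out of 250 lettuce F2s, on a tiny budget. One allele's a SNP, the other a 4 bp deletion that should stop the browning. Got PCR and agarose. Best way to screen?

I'd screen by PCR for one locus, then test only its homozygotes for the other. With unlinked genes, 250 plants should give about 62 after the first round and 15 or 16 doubles. Don't select on lack of browning, since that's the effect you want to test.

1. Make crude DNA from a small piece of young leaf. Heat it in 50 µl of 50 mM NaOH at 95 °C for 10 minutes, add 5 µl of 1 M Tris at pH 8, and use 1 µl of a tenfold dilution per 10 µl PCR.
2. Check whether either mutation changes a site for a cheap restriction enzyme, and start with that locus. Otherwise, design dCAPS primers, which create a site in one allele. The indCAPS tool handles deletions.
3. Digest directly in the PCR mix if the enzyme allows. Use 2% agarose for ordinary digests, or 3 to 4% for dCAPS products of 100 to 150 bp. Plain agarose won't reliably resolve 4 bp.
4. Include both parents, a heterozygote or mixed parental DNA, and water in each run.
5. Confirm your keepers by Sanger sequencing.

To avoid enzymes, use allele-specific primers ending across the deletion, with an internal control band. If you only need a few doubles, start with 96 plants, which should give about six.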